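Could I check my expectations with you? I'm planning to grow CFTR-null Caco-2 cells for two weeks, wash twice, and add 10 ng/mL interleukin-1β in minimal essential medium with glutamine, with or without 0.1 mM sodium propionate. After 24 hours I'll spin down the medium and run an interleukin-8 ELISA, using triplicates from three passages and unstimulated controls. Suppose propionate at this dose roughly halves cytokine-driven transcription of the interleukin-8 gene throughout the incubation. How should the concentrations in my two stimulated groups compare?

If this experiment misled you while the unstimulated controls looked fine, I would first suspect the top of the ELISA range. Stimulated Caco-2 cells can release enough interleukin-8 to exceed a typical standard curve, and saturation would compress a real twofold difference without affecting those controls. That only matters if you read samples near the plateau, so two dilutions of a stimulated sample will settle it.

The other thing untreated controls would miss is propionate damaging the cells, so that reduced secretion merely looked anti-inflammatory. To produce a halving by itself, it would have to disable something like half the monolayer for much of the day. That is very unlikely at 0.1 mM. Growth arrest and apoptosis generally require millimolar concentrations, and this much sodium salt barely changes pH or osmolarity. Loss of CFTR gives no good reason to expect such a large increase in sensitivity, and both groups share the washes and serum-free medium.

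That leaves the link between transcription and accumulated protein. These cells make interleukin-8 largely on demand, your washes remove what was secreted beforehand, and the protein is fairly stable in medium. Because you suppose that transcription is halved throughout, including the early burst, the amount collected should fall nearly in proportion.

Expect the propionate group to contain roughly half the interleukin-8 concentration of the group given interleukin-1β alone. Strictly, it is the increase above baseline that halves. For illustration, if unstimulated wells contain 20 pg/mL and stimulated wells 1,000 pg/mL, propionate should give about 510 pg/mL. Absolute levels may vary between passages, but the ratio within each should be similar.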